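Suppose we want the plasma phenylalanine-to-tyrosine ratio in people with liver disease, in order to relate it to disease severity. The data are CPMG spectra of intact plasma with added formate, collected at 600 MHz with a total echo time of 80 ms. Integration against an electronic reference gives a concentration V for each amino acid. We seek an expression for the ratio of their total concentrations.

A molecule exchanging rapidly with protein gains transverse relaxation rate ΔR₂. This both reduces its CPMG area and broadens its line by B = ΔR₂/π. Losses differ between metabolites, so they do not cancel in ratios.

Observed width sums protein-free width, shim difference and B. Nonbinding formate isolates the shim difference. Thus, against matched protein-free standards, B = metabolite width increase − formate width increase, in Hz.

Calibration supplies the remaining link at these settings: total ≈ V × (1 + 0.567B). Correct each amino acid, then divide. The slope is empirical, from one instrument, so verify it against methanol extracts.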